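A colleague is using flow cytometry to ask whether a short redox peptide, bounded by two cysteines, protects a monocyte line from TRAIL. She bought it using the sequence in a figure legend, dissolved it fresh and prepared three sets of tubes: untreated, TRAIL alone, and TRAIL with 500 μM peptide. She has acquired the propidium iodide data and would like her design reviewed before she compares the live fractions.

These tubes cannot distinguish an inactive peptide from one that kills cells itself, and killing is a real possibility. Figure legends often leave out terminal caps, while suppliers add them only on request. With terminal cysteines, an acetylated, amidated peptide can protect where its free-ended counterpart causes severe damage. She should repeat the experiment as follows.

1. Compare the synthesis certificate with the source's methods. Ac- and -NH2 denote caps. If she finds H- and -OH, she should expect toxicity and little rescue at 500 μM, and order capped material. Dissolving it fresh is no safeguard.

2. Run peptide-only tubes from about 10 to 600 μM, keeping the planned medium, density and incubation time, with both forms if possible. Count live cells using counting beads, and calculate 100 × (treated − blank)/(untreated − blank), with cell-free medium as the blank. Keep doses scoring roughly 90% or better. The toxicity has been described without supporting data, so this series is her real evidence. If it appears, catalase will test the unproven idea that peroxide is responsible.

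3. Reduce the capped stock with dithiothreitol for 30 minutes at 37°C, supplying at least one molecule per disulfide. Settle the amount with Ellman's reagent, correcting for dithiothreitol's own signal, and give all controls equal carryover.

4. Add peptide and TRAIL simultaneously. Include a capped cysteine-to-serine analog to test thiol dependence. A harmless analog does not establish that the cysteine version is safe.

5. Measure ATP in an aliquot from each tube. Cells can exclude propidium iodide while losing ATP, which suggests that death has merely been postponed.

She will need a new titration for any other cell type or stimulus. The concern about free ends is not established for cyclic peptides, whole proteins or peptides whose cysteines are all internal.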